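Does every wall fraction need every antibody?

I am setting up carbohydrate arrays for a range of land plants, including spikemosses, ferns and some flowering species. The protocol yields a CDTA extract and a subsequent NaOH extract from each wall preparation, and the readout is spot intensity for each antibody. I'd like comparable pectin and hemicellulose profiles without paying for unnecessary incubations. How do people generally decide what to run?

A spot gives a signal only when the solvent has freed a polymer from the wall and the antibody recognizes it. CDTA removes calcium, which releases pectin readily in most land plants, and NaOH then frees more firmly held material. A blank spot can therefore just mean that the polymer came out elsewhere.

This matters most for your spikemosses. Their homogalacturonan, galactan and arabinan epitopes need NaOH for effective release, for reasons still unknown. Testing pectin only in CDTA would misrepresent them.

1. Give spikemoss NaOH extracts first claim on all pectin antibodies, including JIM5, LM19, LM5 and LM6. Add CDTA when you can. Expected de-esterification is no reason to exclude JIM5, which can bind even after 4 M NaOH. Labs differ on this, so pair it with LM19, which recognizes unesterified homogalacturonan.
2. Confine xylan, xyloglucan and mannan antibodies to NaOH only in spikemoss or material shown to behave similarly. Some fruits release considerable hemicellulose in CDTA.
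3. Try the full panel on both extracts of anything untested, including your ferns. Even the spikemoss pattern is well supported in just one species.
4. Work out each antibody's alkali share, N / (C + N), where N and C are unsaturated NaOH and CDTA signals from equal starting wall mass. Cut only combinations that are reliably negligible, and keep the customary allocation wherever it holds up. Shares are not mass fractions, and alkali signals cannot report original esterification.
5. Challenge odd signals with a polymer-specific enzyme at increasing doses before probing. Genuine binding should fall compared with buffer-treated arrays.
6. Call a plant low in pectin only after analyzing sugars in its starting walls, both extracts and final residue. Longer soaking does not ensure recovery, whereas labeling sections can expose pectin that never dissolved.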